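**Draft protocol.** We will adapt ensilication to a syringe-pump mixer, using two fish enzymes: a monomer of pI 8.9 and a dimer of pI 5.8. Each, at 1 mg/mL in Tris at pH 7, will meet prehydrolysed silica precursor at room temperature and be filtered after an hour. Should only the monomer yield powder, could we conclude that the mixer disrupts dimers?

**Comments.** Two dissimilar samples inherit one reaction medium, so failure may merely reflect distance from a sample's preferred conditions. Peptide-bearing DNA lesions likewise look resistant to the enzyme APE1 until magnesium and pH are lowered.

Here the dimer is also the acidic protein, so the mixer could be blamed for a buffer problem. In batch reactions, acidic proteins can give no filterable powder in Tris, even with basic domains attached, probably because they attract silica poorly. Glycine can give nearly complete capture, but needs checking in your system.

1. Run the dimer in Tris and in 50 mM glycine, pH 7.4, both by hand and through the mixer.
2. Omit magnesium, whose precipitate can leave most protein behind.
3. After an hour, centrifuge, wash and assay both liquids.
4. Suspect the mixer only if it lowers capture in a buffer that works by hand.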